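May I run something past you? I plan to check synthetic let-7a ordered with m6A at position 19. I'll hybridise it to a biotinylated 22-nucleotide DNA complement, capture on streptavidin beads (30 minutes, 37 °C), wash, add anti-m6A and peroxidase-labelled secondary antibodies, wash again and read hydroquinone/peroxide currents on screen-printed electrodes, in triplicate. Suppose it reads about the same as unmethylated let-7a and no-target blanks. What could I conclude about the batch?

The meaning of a blank-level current depends on whether methylated RNA would have given a signal in this format. Anti-m6A antibodies are generally raised against the modified nucleoside coupled to a carrier, and are used on fragmented or denatured RNA. They rely on the methylated base being exposed and free to enter a binding pocket.

Here, a 22-nucleotide complement covers the whole of let-7a, including position 19. The m6A still pairs with thymine, so it sits stacked within the helix, with its methyl group in the major groove. The antibody cannot engage it as it would an unpaired base. Position 19 is fairly near the end, and methylation weakens pairing slightly, so some transient opening is possible. However, three further base pairs lie beyond it, and fraying mainly affects the last one or two. A useful signal would require enough exposure for the antibody to bind and survive washing, whereas the site is likely to be paired most of the time. Strong suppression is therefore expected even with fully methylated RNA.

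Failed capture or an inactive antibody or conjugate would give the same result. A full-length hybrid should be stable at 37 °C, making poor capture less likely, but both comparators are negative controls and cannot show that detection works. Omission of the modification during synthesis is possible, although less likely than masking by the probe.

The result would therefore say essentially nothing about the batch's methylation, and would not justify rejecting it. The likeliest explanation is that the probe hides the m6A. The assay should be repeated with a probe complementary to nucleotides 1–15, leaving position 19 in a single-stranded tail, alongside a known m6A-containing positive control and unmethylated let-7a. An anti-DNA/RNA hybrid antibody can confirm capture. Alternatively, intact mass spectrometry should show an extra 14 Da, with fragmentation needed to confirm its position.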